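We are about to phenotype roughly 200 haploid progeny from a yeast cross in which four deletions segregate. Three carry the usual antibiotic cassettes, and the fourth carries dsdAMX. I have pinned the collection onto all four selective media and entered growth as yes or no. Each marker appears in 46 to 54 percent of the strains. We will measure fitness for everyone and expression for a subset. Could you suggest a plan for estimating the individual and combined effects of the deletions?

Each entry in your sheet is a judgment about growth under selection. For antibiotics, that usually tracks the cassette well. D-serine selection also involves nitrogen conditions and transport into the cell, and its calls can be wrong considerably more often. Your frequencies do not exclude this, since anything from about 43 to 57 percent fits 1:1 at your sample size. Parental controls can pass too, because they lack the progeny's gene combinations.

First, accept the antibiotic scores as working genotypes and mark the D-serine scores provisional.

Second, and most important, determine the dsdAMX genotype of every strain by colony PCR from the stock going into the fitness assay. Use a shared flanking primer with cassette-specific and gene-specific partners that give distinguishable product lengths. Add both parents and a no-template control.

Third, rerun reactions lacking a product. Two products call for restreaking and a ploidy check.

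Fourth, amplify the three antibiotic loci in about 30 strains spread over the genotypes. Type the full collection at any locus with a verified miscall. A clean sample of n strains gives a 95% upper limit of only about 3/n.

Fifth, when expression results arrive, make sure each gene recorded as deleted sits at background.

Sixth, list the disagreements, see whether they concentrate in one direction, plate or background, and retest them from isolated colonies.

Finally, store the plate, molecular and accepted genotypes separately. Treat unresolved cases as missing, test segregation again and model the accepted genotypes.

Skipping the second step can be expensive. With balanced alleles and random symmetric errors, that locus's effects and interactions retain about 1 − 2e of their size, where e is the error rate. Fitness-dependent errors can produce interactions that do not exist.

Support for this concern is narrow and the cause is unsettled. If plates match PCR across your genotypes, you can rely on that medium afterward.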